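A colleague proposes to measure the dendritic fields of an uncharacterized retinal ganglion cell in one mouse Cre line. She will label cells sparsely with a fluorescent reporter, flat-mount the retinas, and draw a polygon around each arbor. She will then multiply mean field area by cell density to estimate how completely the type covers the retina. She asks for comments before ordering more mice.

The tracing is sound, but every area will come from one combination of line and reporter. More mice will tighten the mean while leaving any shared bias in place. Fly anatomy offers a warning: one split-GAL4 line yields partial fan-shaped body arbors, and by report it shortens cell types that appear whole in other lines. That is no evidence against this Cre line, but it justifies a comparison, particularly since a diameter underestimated by a third loses more than half the area.

She should look for well-characterized ganglion cell types in her line and compare their fields with the same types in an unrelated line. She should use the same reporter, matched retinal locations and several animals per line. Smaller fields in hers would flag the target's area as a possible underestimate.

Even with normal controls, the new cell needs to be identified and measured through another driver or, failing that, an electron microscopy reconstruction.

I recommend approving the plan with those additions. She should calculate coverage for both the measured fields and fields large enough to tile, and withhold any claim of gaps until the size is reproduced.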